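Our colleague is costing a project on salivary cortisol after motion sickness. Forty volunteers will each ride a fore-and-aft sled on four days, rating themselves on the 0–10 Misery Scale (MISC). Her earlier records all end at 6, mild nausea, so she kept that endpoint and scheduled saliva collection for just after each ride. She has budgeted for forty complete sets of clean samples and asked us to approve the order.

The budget assumes that nobody will be sick, but mild nausea can become retching or vomiting within 30 seconds, even after ratings have held steady. Over repeated rides, allow for this in about a quarter of volunteers: 40 × 0.25 = 10 people whose samples could be compromised. She should either stop at the first rating of 5 or higher, an untested precaution, or keep 6 and provide for vomiting in consent, cleaning and recruitment. The fraction is uncertain, so she should pilot her rule, recording beyond the stop, before ordering.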